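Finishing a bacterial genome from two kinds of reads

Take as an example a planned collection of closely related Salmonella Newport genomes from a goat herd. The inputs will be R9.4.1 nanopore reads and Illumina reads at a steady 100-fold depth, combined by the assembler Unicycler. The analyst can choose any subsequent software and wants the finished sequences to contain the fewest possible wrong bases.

Correct each assembly once with medaka, which uses the nanopore reads, choosing the model that fits the basecaller. Then apply four rounds of NextPolish or POLCA, which use the Illumina reads.

In such Salmonella Newport assemblies, medaka alone multiplies errors from tens to thousands, so omitting it seems sensible. Yet medaka followed by NextPolish leaves several times fewer errors than NextPolish alone, wherever accuracy can be dependably scored. Omit medaka when only Pilon, ntEdit or no short-read correction will follow. For the goat isolates, run both stages.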